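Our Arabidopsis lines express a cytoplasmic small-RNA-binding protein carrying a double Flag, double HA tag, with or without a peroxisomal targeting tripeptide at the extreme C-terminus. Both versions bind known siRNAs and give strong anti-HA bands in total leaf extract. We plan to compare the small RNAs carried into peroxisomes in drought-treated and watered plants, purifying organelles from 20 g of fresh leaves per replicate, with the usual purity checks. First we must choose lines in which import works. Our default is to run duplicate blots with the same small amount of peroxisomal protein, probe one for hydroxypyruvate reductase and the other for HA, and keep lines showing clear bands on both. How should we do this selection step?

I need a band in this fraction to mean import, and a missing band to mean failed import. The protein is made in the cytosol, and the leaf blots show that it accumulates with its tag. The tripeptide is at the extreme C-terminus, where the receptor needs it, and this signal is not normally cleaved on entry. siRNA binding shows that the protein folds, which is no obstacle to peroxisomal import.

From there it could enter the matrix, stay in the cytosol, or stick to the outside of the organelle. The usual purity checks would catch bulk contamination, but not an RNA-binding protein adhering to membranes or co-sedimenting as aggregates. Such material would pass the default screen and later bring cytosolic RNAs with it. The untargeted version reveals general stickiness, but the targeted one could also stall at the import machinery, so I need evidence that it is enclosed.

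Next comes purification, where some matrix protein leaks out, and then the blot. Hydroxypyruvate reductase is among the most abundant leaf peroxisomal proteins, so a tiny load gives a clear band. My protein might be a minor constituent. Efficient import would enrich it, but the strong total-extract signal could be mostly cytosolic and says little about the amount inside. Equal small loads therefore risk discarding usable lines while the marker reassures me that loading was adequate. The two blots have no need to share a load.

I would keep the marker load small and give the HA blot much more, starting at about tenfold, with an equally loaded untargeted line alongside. Even then, I have to ask whether a missing band can mean what I wanted it to mean. I have followed the protein into the matrix but assumed that it lasts there. If it is removed after entry while its RNA stays behind, a productive line could look negative at any practical load.

I cannot settle that from import principles. The answer is empirical, and the record is thin: HA-tagged carriers can bring in small RNAs efficiently while remaining close to undetectable in purified peroxisomes, despite strong bands in total extract. Why the protein is so scarce remains uncertain. Probing one preparation for both HA and a bound siRNA would expose the mismatch here.

Since delivered RNA is also what the drought experiment measures, I would let it decide. I would purify targeted and untargeted lines side by side and retain those whose peroxisomes repeatedly contain a known siRNA only when the tripeptide is present. Similar reductase signals and the presence of that siRNA in both leaf extracts would rule out poor recovery or absent cargo as the reason for the difference. A visible HA band would be welcome support, but I would discard no line for lacking one.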